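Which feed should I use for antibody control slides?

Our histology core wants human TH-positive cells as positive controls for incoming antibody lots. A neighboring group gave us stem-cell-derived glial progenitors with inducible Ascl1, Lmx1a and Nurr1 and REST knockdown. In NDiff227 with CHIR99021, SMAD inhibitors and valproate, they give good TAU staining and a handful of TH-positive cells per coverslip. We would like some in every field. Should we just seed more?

Best answer: Replace the feed first. From day 3, use Neurobasal with B27, keeping your growth factors and 2 µg/mL doxycycline, and omit CHIR99021, the SMAD inhibitors and valproate entirely. Expect something like ten times as many TH-positive cells. CHIR99021 helps when converting fibroblasts but works against TH in glial progenitors, and NDiff227 also suits them poorly. Denser seeding fixes neither problem, and TAU looks good either way. The evidence is still slim, so count TH on day 14 in both feeds, using independent batches, before making your slide stock.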